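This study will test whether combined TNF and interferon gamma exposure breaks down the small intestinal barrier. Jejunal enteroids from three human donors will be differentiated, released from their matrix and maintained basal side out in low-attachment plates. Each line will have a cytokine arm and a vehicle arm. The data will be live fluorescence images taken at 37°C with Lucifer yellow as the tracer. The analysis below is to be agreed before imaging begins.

**Rationale.** Suspended, differentiated basal-out jejunal enteroids collect this tracer in their lumens and keep it there while their junctions are closed. A tally of fluorescent lumens would therefore mix healthy enteroids with injured ones. Findings are not uniform among laboratories, and accumulation is not established across donors, so each line will have its own EDTA comparison.

**Eligibility.** Actin staining of fixed material will verify orientation. We will omit small, round, thin-walled structures with a stem-like appearance, which are said to have no proper barrier.

**Acquisition.** Samples will be gently shaken for 30 minutes at 37°C in DMEM F12 containing 100 µM tracer. Three washes in tracer-free, calcium-containing medium will follow, so that continued entry cannot conceal escape. Bright lumens will be kept at 37°C and imaged at 30, 60 and 90 minutes after tracer addition, with the first image taken straight after washing.

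**Reference sample.** A parallel loaded vehicle sample from every donor will spend 30 minutes in 2 mM EDTA. Sustained signal without EDTA, together with dimming in EDTA, will demonstrate a functioning barrier.

**Measurements.** We will subtract local background from each luminal intensity and compare time courses between arms within each donor. Fading in the absence of EDTA will be treated as possible leakage or bleaching. Every result will be accompanied by the fraction initially bright, because it describes only those enteroids.

**Dark lumens.** These may have failed to load or lost tracer in the washes, so they will not be presumed intact. Where they are common, a separate sample will remain in tracer for imaging before and after EDTA.

**Decision.** Preserved retention will argue against gross disruption but will leave subtle cytokine effects unresolved. Lines whose controls stay dark in tracer and fill only after EDTA will be analyzed by exclusion. Lines whose controls load and hold tracer until EDTA will be analyzed by retention.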